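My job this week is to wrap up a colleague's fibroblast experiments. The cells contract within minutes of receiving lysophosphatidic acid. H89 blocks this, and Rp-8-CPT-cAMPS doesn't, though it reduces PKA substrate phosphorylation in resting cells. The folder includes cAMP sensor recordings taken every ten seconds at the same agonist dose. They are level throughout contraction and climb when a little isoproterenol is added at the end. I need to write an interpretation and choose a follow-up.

Is there any reason to distrust the more selective inhibitor? There would be if the agonist raised cAMP. Rp compounds compete with that messenger, so they can work in resting cells and then fail under stimulation. In that situation I'd cut the agonist three- to fourfold before interpreting anything.

Here, though, cAMP doesn't move. It was measured at the relevant dose, often enough to catch a brief pulse, and the isoproterenol response shows that the sensor could report an increase. The antagonist therefore faces the same competition as at rest, where the phosphorylation data show it working. I have no reason to add an agonist titration.

I'll take the ordinary reading and write that contraction is probably independent of PKA, with H89 likely acting on another kinase. ROCK is the natural candidate, since lysophosphatidic acid activates Rho and H89 inhibits ROCK. I'll keep the current stimulus, compare Y-27632 with vehicle, and measure cell area and myosin light chain phosphorylation against each treatment's unstimulated control. If both responses shrink, I'll follow up with knockdown.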